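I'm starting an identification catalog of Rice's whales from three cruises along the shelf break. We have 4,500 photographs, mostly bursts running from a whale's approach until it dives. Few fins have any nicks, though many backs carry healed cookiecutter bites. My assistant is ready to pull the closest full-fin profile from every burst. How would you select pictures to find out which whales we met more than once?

Have your assistant keep every frame with readable detail, including distant, angled, and finless ones. Profiles suit fin outlines, but healed bites are depressions that can stand out better obliquely, so profiles alone could leave repeat encounters unrecognized. Choose the best picture of each body region from each side and angle. Grade scar pictures on focus and contrast only, and add angle and fin visibility in a separate fin grade. The gain has not been measured, so match one batch with and without the oblique frames and count the extra confirmed matches.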